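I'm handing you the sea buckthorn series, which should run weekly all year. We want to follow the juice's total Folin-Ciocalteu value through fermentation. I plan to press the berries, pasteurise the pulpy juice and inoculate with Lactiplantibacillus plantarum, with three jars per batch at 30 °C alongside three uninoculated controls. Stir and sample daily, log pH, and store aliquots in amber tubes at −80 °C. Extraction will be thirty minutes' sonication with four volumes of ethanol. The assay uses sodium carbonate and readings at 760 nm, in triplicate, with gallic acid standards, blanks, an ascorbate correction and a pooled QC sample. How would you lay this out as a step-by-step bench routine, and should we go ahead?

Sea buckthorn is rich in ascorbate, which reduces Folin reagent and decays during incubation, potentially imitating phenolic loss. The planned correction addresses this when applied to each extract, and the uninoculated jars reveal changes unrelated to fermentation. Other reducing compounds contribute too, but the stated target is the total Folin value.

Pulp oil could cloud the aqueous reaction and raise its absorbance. So could fine pulp, which means that the mixture must be clear when read. Must it also be clear when it reacts? Removing solids first is harmless only if they carry no remaining reactive material, and nothing in the plan tests that. Sonication in ethanol might be expected to suffice, and deduction goes no further. Measurements on fermented sea buckthorn indicate that early clarification sacrifices around a quarter of the response, whether by centrifuge or membrane, although this rests on limited evidence. Because the share changes as fermentation proceeds, the time course itself can be distorted despite tight replicates.

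The series should go ahead with filtration placed after colour development. Ferment, sample, freeze and extract as planned. Resuspend before every dilution and transfer, then react the uncleared aliquot with Folin reagent and carbonate for a fixed hour, staggering the tubes. Pass each through 0.22 µm nylon just before reading at 760 nm, doing the same for standards, blanks and QC, and correct for ascorbate and dilution. Split the first batch's earliest and latest extracts between the two orders to check the effect locally.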